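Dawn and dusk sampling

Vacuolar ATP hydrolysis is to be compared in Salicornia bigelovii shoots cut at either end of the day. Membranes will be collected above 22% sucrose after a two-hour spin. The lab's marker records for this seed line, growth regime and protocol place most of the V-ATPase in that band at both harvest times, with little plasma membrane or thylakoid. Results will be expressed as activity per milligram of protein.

1. Use the 22% step as planned. The concern with this species comes from overnight sucrose gradients, where shoot tonoplast bands near 26–31% and a light cut could miss much of it. Here, markers already show good recovery and purity for the same material and procedure, which is what justifies a light cut.
2. Homogenize in the usual buffer and pellet the microsomes at the usual settings, because the records apply to that way of preparing them.
3. Layer the resuspended membranes over 22% sucrose and spin for the specified two hours. Treat morning and evening samples alike so that handling does not masquerade as a daily rhythm.
4. Collect the entire upper band, since it contains most of the tonoplast. Dilute it, pellet it and resuspend it in assay buffer to give all samples the same background.
5. Measure protein, then assay ATP hydrolysis with and without a V-ATPase inhibitor to separate the vacuolar pump from other phosphate-releasing enzymes. Compare dawn and dusk using the inhibitor-sensitive rates from these upper bands.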